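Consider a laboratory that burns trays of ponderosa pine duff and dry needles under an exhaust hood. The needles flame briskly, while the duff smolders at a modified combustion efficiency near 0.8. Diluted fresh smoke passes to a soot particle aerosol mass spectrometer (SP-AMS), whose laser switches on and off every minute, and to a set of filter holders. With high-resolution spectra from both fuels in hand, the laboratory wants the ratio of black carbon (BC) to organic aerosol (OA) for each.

Calculate BC from C₁⁺ through C₄⁺ only, for both fuels. In smoldering smoke, C₅⁺ and larger clusters can supply about 90% of the cluster signal, probably because the 1064 nm laser chars organics inside the instrument. Adding every cluster can therefore overstate BC roughly tenfold. Even the customary C₁⁺–C₅⁺ sum is unsafe, since C₅⁺ is the largest part of the excess. Neither laser-off subtraction nor improved fitting removes carbon ions made by the laser.

1. Fit the clusters through C₂₅⁺ at high resolution, separating C₅⁺ from C₂H₄O₂⁺ at m/z 60.
2. Assign the carbon ions at m/z 12, 24, 36 and 48 to BC. Organics interfere at C₁⁺, so constrain it from C₃⁺ with the calibrant's ratio.
3. Compute BC = (C₁ + C₂ + C₃ + C₄)/(RIE × CE), with signals in nitrate-equivalent mass. CE is collection efficiency, and RIE is BC's relative ionization efficiency, calibrated on these four ions.
4. Divide by OA from the same laser-on periods. Laser-off OA tends to be lower and would inflate the ratio.
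5. Plot Σ(C₅–C₂₅)/Σ(C₁–C₂₅) against combustion efficiency. Values approaching 0.9 with prominent C₅⁺ suggest the artifact.
6. Measure thermal-optical elemental carbon (EC) and organic carbon (OC) for both fuels, correcting OC for adsorbed vapor with a quartz filter behind Teflon. Compare four-ion and all-cluster BC/OA with EC/(1.8 × OC), replacing 1.8 with measured OA/OC if available. Both should agree reasonably for the needles, but only the four-ion ratio for the duff.

The filter check matters because support for this cutoff is limited, and it concerns BC/OA rather than absolute BC mass. Do not transfer it unchecked to materials such as fullerene-rich soot, whose large clusters represent real refractory carbon.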